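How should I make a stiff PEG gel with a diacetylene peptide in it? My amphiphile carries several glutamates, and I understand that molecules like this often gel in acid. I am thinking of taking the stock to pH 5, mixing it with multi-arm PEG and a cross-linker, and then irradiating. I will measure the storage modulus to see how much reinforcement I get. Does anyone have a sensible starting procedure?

Best answer: Leave out the acid and bring every component to pH 7 before mixing. Encouraging gelation is no guarantee of a good UV reaction. For at least one glutamate-bearing diacetylene amphiphile, polymerization is strong at neutrality, clearly weaker at pH 5 and minimal at pH 9. Expect its irradiated PEG composites to reach about half their neutral stiffness at pH 5, and a tenth at pH 9.

A workable recipe for that peptide uses it at 50 mM in 10% (w/v) 20 kDa 8-arm PEG-DBCO. Cross-link with a lysine-bearing diazide peptide at 40 mM total azide, then irradiate at 365 nm for 45 minutes. You can dissolve the amphiphile in salt-free water and skip gelling it separately, though that is not known to beat gelling it with salt. Finish mixing before irradiation, as the solutions reportedly become hard to pipette.

Check your own sequence before using much of it, because some close relatives barely react even at pH 7, and the best pH might differ. Prepare 5 mM samples at pH 5, 7 and 9, plus one at pH 7 with any salt you need. Give each 15 minutes of identical UV. Subtract the starting spectrum from the final one and integrate from 400 to 700 nm. If any sample is cloudy, dilute them all equally and repeat. If salt-free pH 7 wins, keep it and try introducing salt afterwards. Any other condition with a clear gain at least as large is also usable.

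Treat that result as a shortlist. With the peptide above, a cationic linker slightly slows polymerization compared with neutral or anionic linkers, yet gives gels five to ten times stiffer. Keep storage consistent too, because a day in PBS leaves about a quarter of the stiffness.

Start at pH 7, measure the modulus before and after UV in your own PEG matrix, and take forward the stiffest cured gel.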